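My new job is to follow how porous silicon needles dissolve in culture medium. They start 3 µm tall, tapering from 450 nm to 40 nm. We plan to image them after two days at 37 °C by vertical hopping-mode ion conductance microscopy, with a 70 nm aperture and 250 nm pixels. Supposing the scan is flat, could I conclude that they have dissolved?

I would be inferring absence from a probe's failure to stop. That works only if the intact object would have stopped it, and a surface lying along the direction of travel may give too little signal.

Here the sides run within about 4° of the pipette's path, beneath a tip narrower than its opening. They probably obstruct too little current to trigger a height reading. I might therefore report rapid dissolution with every needle still standing.

A flat vertical scan can't answer the question, since even fresh needles of this shape can vanish. I'll angle the pipette and hopping axis 33° above the chip, with hops comfortably over 5.5 µm. An unsoaked chip should then show its needles. Only if it does will I interpret a blank soaked chip, and I'll confirm that loss by electron microscopy.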